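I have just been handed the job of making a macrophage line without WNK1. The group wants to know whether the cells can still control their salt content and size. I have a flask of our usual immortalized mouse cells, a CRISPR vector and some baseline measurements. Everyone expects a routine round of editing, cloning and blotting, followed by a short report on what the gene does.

A rushed report could call Wnk1 essential, or blame my guides, because no nulls grew. Yet our cells have an intact NLRP3 inflammasome, which probably kills nulls as their ions run low. My assays do not need that pathway, so I will start with cells lacking NLRP3, ASC or caspase-1. Three dozen clones should give me several nulls, plus matched controls. The explanation is still unproven, and editing both parents side by side would help me check it. If we later need the inflammasome, I will delete floxed Wnk1 with Cre and assay without cloning.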